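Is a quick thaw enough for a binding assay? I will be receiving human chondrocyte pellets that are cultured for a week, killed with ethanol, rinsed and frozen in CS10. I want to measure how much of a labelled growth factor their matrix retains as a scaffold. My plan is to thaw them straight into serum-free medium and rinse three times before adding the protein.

Yes, that is enough. Direct transfer is a problem for living cartilage microtissues, where it kills the outer cells and leaves poorly staining seams after fusion. That is why people take live stocks through warm 90%, 50% and 10% serum. Your pellets are killed with ethanol before they reach the freezer, so there is no cell survival to protect, and you only need their matrix. Thaw them into serum-free medium, do your three rinses to clear the freezing solution, and start the binding assay.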